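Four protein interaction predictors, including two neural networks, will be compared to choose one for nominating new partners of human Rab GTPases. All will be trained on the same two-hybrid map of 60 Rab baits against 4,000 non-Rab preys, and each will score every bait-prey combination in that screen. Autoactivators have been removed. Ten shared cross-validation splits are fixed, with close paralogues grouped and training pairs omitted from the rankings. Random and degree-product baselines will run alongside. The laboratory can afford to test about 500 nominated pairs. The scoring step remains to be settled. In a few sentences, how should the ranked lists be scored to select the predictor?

The chosen predictor will be used to nominate about 500 pairs, so its value lies in how many of those prove positive. The screen contains 240,000 combinations, making that budget about 0.2 percent of the list. Area under the ROC curve mostly rewards ordering far below this cutoff, and even a whole precision-recall curve credits ranks that will never be tested. Precision near the top is the closer measure.

The cutoff must nevertheless suit the size of each split. If a split holds out a tenth of the pairs, taking its top 500 reaches ten times too deep and could exhaust the available positives, compressing differences between good models. Taking the same fraction, about 50 pairs, preserves the intended stringency. Counts that small are noisy, but summing across the shared splits steadies them and keeps comparisons paired.

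A high count could also come from favouring promiscuous preys and well-connected Rabs, with little learned about specificity. The degree-product baseline already measures what that strategy achieves, while autoactivator removal and paralogue grouping limit the easiest false successes. Averaging separately over baits would give equal weight to Rabs with hardly any detectable partners, although nothing requires the laboratory to spread its tests evenly. A pooled ranking therefore fits the purpose.

Finally, two-hybrid negatives include real interactions that were missed, particularly those needing prenylation or a membrane. Measured precision will thus tend to understate biological precision and favour partners detectable in yeast. All four models face the same labels, and no rescoring can recover the missing ones, so this limits the claim without suggesting a better metric.

Each predictor will be scored by precision in the top 0.2 percent of held-out pairs, ranked across baits within each split and averaged over the ten. The highest scorer will be selected, provided its paired advantage over the degree-product baseline is consistent across splits. There is good reason for confidence in this rule, although a narrow lead would mean either contender is serviceable.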